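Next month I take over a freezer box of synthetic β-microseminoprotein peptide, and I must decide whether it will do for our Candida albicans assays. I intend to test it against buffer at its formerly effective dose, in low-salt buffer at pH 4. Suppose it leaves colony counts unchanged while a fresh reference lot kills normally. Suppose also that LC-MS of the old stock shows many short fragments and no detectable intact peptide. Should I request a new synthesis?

The usual approach is to compare peptide with buffer and replace a lot that fails, and its flaw is that it can condemn usable material. Purified β-microseminoprotein can look inactive against C. albicans with no calcium added, yet kill with EDTA. On thin evidence, its stored peptides can regain activity with EDTA as well. If this stock were intact, or of unknown condition, I would retest it with equimolar EDTA beside an EDTA-only control.

Here, though, the LC-MS result would mean extensive cleavage. EDTA cannot rejoin peptide bonds, and even some killing by the fragments would not give me the molecule our experiments call for. The ordinary reading would be right, so my steps are simple.

1. I will confirm that the analysis and the killing assay refer to the same lot, and that the sampled aliquot represents the box.
2. I will run buffer, old stock and reference peptide in replicate, using 4,000–10,000 cells in 10 mM Tris with 5 mM glucose at pH 4. After 4 hours at 37°C, I will plate equal volumes.
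3. I will divide each treated count by the buffer count to get survival. Normal killing by the reference tells me that the cells and the assay are working.
4. I will file the counts with the LC-MS trace, so that the reason for retiring the lot is clear.
5. When the replacement arrives, I will confirm its identity and test it against buffer at the established dose. If it kills at its expected potency, it can go straight into use.

With a working assay and a stock that has broken into pieces, I have no reason to attempt a rescue. I will discard the old lot and request the synthesis.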